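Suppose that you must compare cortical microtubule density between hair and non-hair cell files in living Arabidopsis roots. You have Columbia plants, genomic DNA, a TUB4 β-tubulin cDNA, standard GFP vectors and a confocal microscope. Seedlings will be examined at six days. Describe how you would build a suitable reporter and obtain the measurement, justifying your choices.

Model answer: The method counts polymers through a labelled fraction of their subunits. Wherever cells leave that fraction largely unassembled, the polymers are dim and the background is bright, so counts fall below the truth. Here, poor incorporation of GFP-TUB4 would make both cell types seem sparse in microtubules and could conceal a difference between them.

Which tissues are affected must be known from observation. Wild-type GFP-TUB4 labels aerial tissues but is cytosolic in roots. Driving it harder with 35S reduces seedling growth and survival, so the protein itself should be changed.

I would introduce T166A, numbered from tubulin's initiator methionine. This gives strong root labelling, probably by preventing phosphorylation there, and native-promoter lines reportedly grow normally. I would place GFP at the N-terminus, use about 1.5 kb of TUB4 promoter, and examine both root cell types in about ten lines, rejecting any with altered elongation, skewing or twisting. After confirming that the T166A fluorescence peaks coincide with an independent microtubule label, I would count the filaments crossing a line drawn across each cell and divide by its length.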